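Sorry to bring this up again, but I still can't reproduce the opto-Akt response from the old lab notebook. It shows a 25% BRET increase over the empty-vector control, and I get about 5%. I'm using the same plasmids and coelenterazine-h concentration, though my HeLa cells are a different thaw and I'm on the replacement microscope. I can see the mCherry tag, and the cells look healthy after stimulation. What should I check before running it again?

The replacement microscope is my first suspect, particularly its light dose. The same percentage setting can deliver very different power, so measure irradiance at the sample and check the wavelength, objective and pulse timing against the notebook. Visible mCherry confirms expression, but not activation.

Its detection could also be compressing the response. Different filters may let more donor light into the acceptor channel, and unsubtracted camera offset can flatten ratio changes. Reanalyse your existing images with background subtracted from each channel, and confirm that the 25% was calculated the same way.

Next comes high basal Akt activity, which leaves little room for an increase. Match the original confluence and serum starvation (try four to six hours if unrecorded), and handle cells under red light. If your dark baseline is already above empty vector, suspect stray light or overexpression.

To separate these, run one session with a light dose series and a dish given 100 nM insulin. A strong insulin response points to illumination or the opto construct, so check for mCherry membrane recruitment, if your system works that way. If insulin barely works either, try a PI3K inhibitor. A large drop means high basal activity, while no change points to detection or the sensor, which a plate reader can help distinguish.

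If it's still weak, use fresh coelenterazine-h, test for mycoplasma and thaw an earlier passage.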